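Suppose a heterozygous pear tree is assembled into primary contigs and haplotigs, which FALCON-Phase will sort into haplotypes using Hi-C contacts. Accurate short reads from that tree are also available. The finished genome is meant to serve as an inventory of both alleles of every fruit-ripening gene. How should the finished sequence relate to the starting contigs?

Pure reassignment conserves combined length and k-mer content. Default placement, however, keeps only the aligned span, so a haplotig of length L aligned over span A loses L − A. Heterozygous k-mers found only there vanish, whereas redundant ones survive elsewhere.

Therefore compare length and Merqury completeness before and after, setting unplaced haplotigs aside and using unzip-style output to avoid double-counting. Large losses are known from one cassava assembly and remain unconfirmed for pear. If unique k-mers leave with the ends, make coords2hp.py place all of L and confirm recovery. Otherwise keep the default.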